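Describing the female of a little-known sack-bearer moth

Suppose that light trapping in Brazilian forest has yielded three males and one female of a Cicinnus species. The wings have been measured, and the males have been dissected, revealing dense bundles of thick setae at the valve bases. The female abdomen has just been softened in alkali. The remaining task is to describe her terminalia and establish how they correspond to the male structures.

The customary sequence of cleaning, extending and photographing can erase evidence, because extension alone may empty most of the loose, apparently male-derived setae from pouches beside the papillae anales. Begin instead by inspecting and photographing the retracted, unbrushed tip under fluid, dorsally and ventrally. Next, ease the segments out, collect each side's contents in a labeled microvial, and take matching photographs. Compare the collected setae with the male's deciduous setae in length, thickness and shape. How often such loss occurs is unknown, but the two sets of images will reveal it in your specimen.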